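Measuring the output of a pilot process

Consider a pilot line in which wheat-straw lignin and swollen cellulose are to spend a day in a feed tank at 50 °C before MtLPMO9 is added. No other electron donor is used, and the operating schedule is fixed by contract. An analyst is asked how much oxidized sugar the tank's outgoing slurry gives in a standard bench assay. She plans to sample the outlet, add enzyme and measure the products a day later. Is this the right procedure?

It is. A warm wait before enzyme addition causes trouble when the resulting yield is taken to show what untreated lignin or the enzyme can achieve. With wheat-straw lignin as the only donor for MtLPMO9, a day with swollen cellulose at 50 °C reduces oxidized sugar even when nothing is removed. Experience varies from one laboratory to another, so someone choosing a schedule should check the hold against adding lignin and enzyme together.

Here the requested quantity is the yield from slurry that has passed through the tank, on a schedule that will not change. Whatever the tank does to the lignin or the cellulose is part of the sample. A freshly assembled mixture would describe material that this line never delivers. The ordinary procedure therefore applies.

First, collect well-mixed slurry at the outlet, keeping solids and liquid in their actual proportions. Do not drain or rinse it, since the liquid is part of the feed and can carry electron donors. Record the tank temperature, residence time and cellulose content.

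Next, promptly divide the sample into three reaction tubes and matching blanks, stirring as you dispense so that settling does not bias the portions. Add the assay's specified enzyme dose to the reactions and the same volume of buffer to the blanks.

Incubate all tubes under the standard assay conditions, timing from that addition. Stop them in the same way, remove the solids and quantify the soluble oxidized sugars against standards.

Finally, subtract the mean blank concentration from each reaction's concentration. Multiply by the reaction volume and divide by the mass of cellulose to obtain yield per gram. The analyst should go ahead with her plan and report the mean and scatter as the bench yield of the outgoing slurry.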